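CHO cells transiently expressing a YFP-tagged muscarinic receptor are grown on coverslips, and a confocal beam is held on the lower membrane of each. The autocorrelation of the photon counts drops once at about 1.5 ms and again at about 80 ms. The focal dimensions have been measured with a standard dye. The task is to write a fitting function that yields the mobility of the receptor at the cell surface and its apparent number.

A confocal focus is about 200 times deeper than a membrane is thick, so it also collects light from receptors on intracellular membranes. Assigning the early decay to blinking would count these as surface molecules and overstate the dark fraction.

For a Gaussian focus, each lateral direction contributes (1 + τ/τD)^(−1/2) to the correlation. Surface receptors have two, giving A = 1/(1 + τ/τslow). Internal receptors also move axially, where the focus is s times longer, giving B = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))].

Independent populations add, with fast amplitude fraction f. Photophysics affects both and therefore multiplies:

G(τ) = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)A + fB] + G∞

Here N is the apparent number, T the dark fraction and G∞ the offset. Fix s, start τT at 5–10 µs, and keep it well below τfast. With lateral radius w₀, surface mobility is w₀²/(4τslow). Reading f as a molecular fraction requires equal brightness.

Because transit times depend on focal size, doubling the pinhole diameter should lengthen τfast. Few receptors have been examined this way, so test yours, and treat an unchanged time as photophysics.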